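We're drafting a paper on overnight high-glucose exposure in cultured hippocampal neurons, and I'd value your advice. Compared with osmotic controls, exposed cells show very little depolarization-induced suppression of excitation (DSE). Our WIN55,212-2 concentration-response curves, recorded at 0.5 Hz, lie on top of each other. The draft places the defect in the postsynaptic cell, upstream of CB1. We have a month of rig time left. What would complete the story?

The site of the defect is still open. Overlapping WIN curves can coexist with a loss of CB1 function that nearly eliminates DSE, probably because WIN has receptors to spare. Results differ among labs and the evidence is slim, so use the month to find out whether this applies to your cells.

Give most of the time to two agonists, interleaving exposed and control sister cultures. First apply 2-AG, the natural messenger, so that the response no longer depends on synthesis. Cover roughly 0.1–10 µM, expect a control EC50 around 0.4 µM, and adjust until both curves level off. Then apply THC at roughly 0.01–1 µM. A partial agonist has little reserve, so its maximum can fall steeply while WIN's holds.

Slow your stimulation to 0.1 Hz, since faster rates blunt partial agonists, and redo WIN to match. For each concentration, compute percent inhibition as 100 × (1 − drug amplitude/baseline amplitude). Fit logistic curves and compare their EC50 values and maxima. Where responses are too flat to fit, run a two-way ANOVA on the concentrations common to both groups.

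Should 2-AG lose effect, block its breakdown with 1 µM JZL184, confirm that DSE is prolonged, and reapply a submaximal concentration. A gap that persists makes accelerated degradation unlikely. Next, test specificity at adenosine A1 receptors, pairing the full agonist cyclopentyladenosine at 10 nM with the partial agonist capadenoson at 30 nM, since a full agonist could hide a deficit there too.

Your draft is supported if 2-AG, THC and WIN all act normally. If the first two are weakened, rewrite it around impaired CB1 signaling. Avoid claiming receptor loss, which should also have moved the WIN curve rightward, because ligand-specific coupling changes remain possible. Restrict the claim to excitatory synapses unless you also test inhibitory ones, which can have far more CB1.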